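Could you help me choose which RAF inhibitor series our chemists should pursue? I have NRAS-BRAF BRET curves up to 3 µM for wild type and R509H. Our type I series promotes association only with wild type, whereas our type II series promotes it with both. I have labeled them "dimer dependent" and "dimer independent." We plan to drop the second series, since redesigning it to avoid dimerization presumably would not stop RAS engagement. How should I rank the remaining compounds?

A mutant's dose-response curve reflects how well it binds the drug as well as whether it dimerizes. R509H can weaken type I binding severalfold, while type II compounds can bind normally and still dimerize it. Your two series could therefore share one mechanism, so keep both for now.

First, measure each candidate's binding to both purified kinase domains by tracer displacement. Determine each protein's tracer Kd, keep protein well below the IC50, and use Ki = IC50 / (1 + [tracer]/tracer Kd).

Next, measure cellular dimerization of both constructs over your NRAS assay doses, going beyond 3 µM in both assays where binding is weaker. Tabulate raw amplitudes and mutant-to-wild-type ratios for Ki and both EC50 values.

Keep either label only where the mutant binds normally and forms no dimers. Mark everything else unresolved, including large cellular shifts without evidence of comparable occupancy in cells.

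Meanwhile, rank both series by how little wild-type NRAS association they induce at doses that inhibit the pathway. That comparison does not depend on the mutant.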